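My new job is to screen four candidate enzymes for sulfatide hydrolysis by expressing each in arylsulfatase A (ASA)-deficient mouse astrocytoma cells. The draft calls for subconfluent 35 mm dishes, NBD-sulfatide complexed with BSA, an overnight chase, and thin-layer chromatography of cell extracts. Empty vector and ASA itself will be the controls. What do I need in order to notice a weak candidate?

A weak enzyme needs plenty of substrate, and BSA gives this line only a quarter to a third of the label that FuGENE HD does. For each dish I will dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix in 1.5 µL FuGENE HD, and add it to the medium. After 6 hours at 37 °C, I will wash and chase for 18 hours.

Some of that extra label could just be sitting on the surface. If my ASA control made no more product than a matching BSA-loaded dish, I would stop counting it as useful substrate.

I also must not discard the chase medium, since that is where human fibroblasts show much stronger product signals. I will recover its lipids on a C18 column and run them beside NBD standards, looking for galactosylceramide above the empty-vector level. Fatty acid alone would not establish ASA-like activity. Finding most of the product in my astrocytoma extracts would change my mind about which sample matters more.

The first screen gets FuGENE HD loading, with both medium and cells analyzed.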